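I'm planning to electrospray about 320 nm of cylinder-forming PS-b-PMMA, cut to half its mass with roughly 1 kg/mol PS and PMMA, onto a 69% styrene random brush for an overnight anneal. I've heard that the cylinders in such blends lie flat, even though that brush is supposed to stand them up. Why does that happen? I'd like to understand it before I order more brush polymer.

They do lie flat, but the cause isn't established. Short chains might gather at the substrate and alter its preference. Alternatively, your surfaces might already favor flat cylinders, with homopolymer simply supplying mobility.

To test whether blending is responsible, spray an equally thick neat film on the same brush. Anneal both together until the neat one orders, probably hotter and longer, then image their tops and cleaved edges. If only the neat cylinders stand, blending changes the preference under that anneal. If both lie flat, your surfaces or process already favor it. Order more brush only once your blend stands upright throughout on it.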